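A soil isolate that fails to help penicillin stop resistant bacteria seems to make no resistance inhibitor. That reading can be wrong. Weak producers can emerge with ten times more penicillin, probably because partly blocking the resistance enzyme then suffices.

Likewise, a gene-editing guide that yields nothing under mild Cas9 induction may yield deletions after an intense pulse, probably because Cas9 was limiting. Both customary settings recognise only strong performers.

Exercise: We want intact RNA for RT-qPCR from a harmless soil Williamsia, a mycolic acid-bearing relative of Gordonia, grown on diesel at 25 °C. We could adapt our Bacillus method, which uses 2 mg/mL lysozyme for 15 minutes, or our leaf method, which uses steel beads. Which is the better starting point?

Solution: A borrowed dose may lie beneath a new target's threshold, making low sensitivity look like none. The Bacillus recipe matches the low penicillin and mild induction, while Williamsia may be the weak performer. Tried unchanged, the enzyme could be unfairly dismissed.

Start with lysozyme, but at 40 mg/mL, using 100 µL per 10 mg of cells for an hour at 37 °C without detergent, followed by a silica column. This is dependable in Gordonia and Rhodococcus, where steel beads and lysozyme followed by TRIzol mostly fail. Williamsia needs its own check, so compare 0, 2 and 40 mg/mL. If the suspicion holds, the highest dose should give the most RNA, with clean ribosomal bands.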